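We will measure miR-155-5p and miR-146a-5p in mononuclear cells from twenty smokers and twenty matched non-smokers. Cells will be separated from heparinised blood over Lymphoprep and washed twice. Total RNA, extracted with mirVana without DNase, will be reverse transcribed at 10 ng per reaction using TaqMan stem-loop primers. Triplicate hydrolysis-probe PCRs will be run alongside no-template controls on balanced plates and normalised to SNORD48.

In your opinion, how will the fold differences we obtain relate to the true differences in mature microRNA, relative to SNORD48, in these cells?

If I imagine these fold differences turning out wrong despite clean no-template wells, I need something that arrived with the samples and affected the microRNAs differently from SNORD48.

Genomic DNA is my first thought, since there is no DNase step. However, stem-loop assays depend on the primer extending from the mature RNA's 3′ end to create the amplifiable sequence, so genomic DNA is a very poor template. Acid phenol extraction also removes most of it, and the remaining gene copies are trivial beside abundant SNORD48 transcripts. I would dismiss this.

Heparin can survive extraction and inhibit both enzymes, and a water control would miss that. Here, though, it stays mainly in the plasma, and the cells are separated and washed twice. Any residue would need to affect target and reference unequally, and differ between smokers and non-smokers, which seems unlikely.

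Platelets can follow mononuclear cells through the gradient, bringing miR-146a with almost no SNORD48. Each holds roughly a thousandth of a leukocyte's RNA, however, so substantial bias would require heavy carryover that differed between groups. With identical washing, I expect mostly a little scatter.

I therefore expect the measured fold differences to track the true differences in mature miR-155-5p and miR-146a-5p relative to SNORD48, within ordinary qPCR error and without important systematic bias. They will describe the mononuclear population as a whole, including any smoking-related shift in its cell mixture.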